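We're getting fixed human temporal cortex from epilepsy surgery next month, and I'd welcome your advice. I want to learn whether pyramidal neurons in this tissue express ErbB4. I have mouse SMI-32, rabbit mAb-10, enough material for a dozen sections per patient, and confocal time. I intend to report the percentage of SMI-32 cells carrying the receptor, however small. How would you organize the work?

Reserve sections for identifying the cells, because a small percentage would not by itself show pyramidal expression. In adult rhesus areas 46 and 24, some large multipolar ErbB4 cells have SMI-32-positive dendrites. Interneurons are the likeliest explanation, with atypical or obliquely cut excitatory neurons still possible. The same overlap isn't established for your tissue, but you should look for it.

Start with SMI-32 at 1:2000 and mAb-10 at 3 µg/ml. These are rhesus conditions, so verify staining and specificity in human material.

On neighboring sections, use rabbit anti-neurogranin at 1:2000 with mouse anti-ErbB4 mAb-77 at 3 µg/ml. Lack of overlap here isn't decisive: the cells differ, some principal neurons lack neurogranin, and this pairing shows ErbB4 more faintly in rhesus. See that any large ErbB4 cells are still visible, or try your unchanged mAb-10 protocol with a non-rabbit neurogranin antibody.

Spend most of your confocal time following double-labeled dendrites to their origin. You want a pyramidal cell body with a dominant apical dendrite. Shape is a reasonable guide, though its superiority to other tests is unproven. Assign no identity to disconnected processes.

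Since this is a different species, also repeat the first stain with anti-GAD67 raised in a third host. Include single stains for bleed-through, and compare with nearby pyramidal cells and interneurons. Examine one plane at a time so that terminals around a soma aren't mistaken for cytoplasm. Remove cells with internal GAD67 from the pyramidal tally, and call only those interneurons. If GAD67 is missing or the double-labeled cells don't recur, identity stays unconfirmed. Parvalbumin is a poorer substitute, since some pyramidal cells contain it.

Many clearly pyramidal cells, labeled by a knockout-validated antibody specific in human tissue, would justify reporting pyramidal expression. With only a few ambiguous cells, report "multipolar neurons" if both shape and neurogranin fail, "unresolved" if they split, and "pyramidal" if both support it.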